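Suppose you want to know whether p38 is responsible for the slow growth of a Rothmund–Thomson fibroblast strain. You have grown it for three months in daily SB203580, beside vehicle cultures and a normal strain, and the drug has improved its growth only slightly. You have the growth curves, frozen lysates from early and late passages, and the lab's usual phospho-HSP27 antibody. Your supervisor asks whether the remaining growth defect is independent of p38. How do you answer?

A hurried answer could mistake a working drug for a failed one. You blot phospho-HSP27, and suppose it drops in the normal cells but stays put in the patient cells. You conclude that growth barely improved because p38 was never blocked, and you spend another three months at a higher dose. Yet other kinases can phosphorylate Ser82 of HSP27, and in these patient fibroblasts the band can survive successful p38 inhibition.

So move one step up, to the protein that p38 itself phosphorylates, which is MK2.

First, take out the early lysates, vehicle and drug, for both strains. You want young, cycling cells, because senescence can push p38 activation in either direction.

Second, run a gel that opens up the 45–50 kDa region, keep your loading control away from it, and probe for total MK2.

Third, find the doublet in each vehicle lane. The top band is activated MK2. You can mark its position with cells given 30 μM anisomycin for 45 minutes, and use phosphatase to rule out an isoform. If there is no doublet, you have no verdict.

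Fourth, and everything hangs on this, look at the drug lane. Has the top band gone while the bottom one remains? Then p38 was inhibited, whatever HSP27 did. Calculate upper/(upper + lower) if you like, but there is no validated threshold.

Fifth, if you have lysate left, compare phosphorylated and total HSP27 with that result. The evidence for the mismatch is limited and its mechanism is unknown, so find out how your strain behaves.

Now you can answer your supervisor. If the top band persisted, check the drug and dosing before interpreting growth at all. If it vanished, the cells grew poorly even with the drug working at the passage you sampled, which points to causes beyond p38 for the remaining defect.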